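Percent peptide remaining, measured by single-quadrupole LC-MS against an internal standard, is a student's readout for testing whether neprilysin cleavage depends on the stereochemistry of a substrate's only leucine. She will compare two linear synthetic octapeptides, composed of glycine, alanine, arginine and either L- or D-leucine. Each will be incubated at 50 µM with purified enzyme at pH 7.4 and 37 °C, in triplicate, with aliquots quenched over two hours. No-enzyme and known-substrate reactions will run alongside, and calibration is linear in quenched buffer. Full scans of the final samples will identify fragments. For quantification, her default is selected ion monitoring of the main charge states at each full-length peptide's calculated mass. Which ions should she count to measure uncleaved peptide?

Monitoring the full-length mass measures uncleaved peptide provided that cleavage changes the mass, the intact molecule stays at its calculated mass, and nothing else is counted with it. These peptides are linear, so any backbone cut yields two separate, lighter pieces. There is no ring or disulfide to hold a nicked molecule together. Glycine, alanine, arginine and leucine also offer no readily oxidized or deamidated side chains, so intact material should not drift out of the monitored channels over two hours. Loss to tube walls would appear in the no-enzyme reactions.

A single quadrupole has limited selectivity, and the most plausible overlap is between a singly charged fragment and the doubly charged parent. That requires a fragment of half the parent's mass, meaning that the two hydrolysis products differ by 18 Da. With residue masses of 57, 71 and 156, plus one leucine at 113, no single cut of an octapeptide gives that difference. Any other coincidence would also have to share the parent's retention time to be counted. Fragmentation in the source should remove a consistent fraction of the parent signal, which calibration absorbs.

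The L and D peptides have identical masses, but each has its own incubation, so the instrument need not distinguish them. They may differ in retention or ionization, yet expressing each relative to its own starting signal cancels the response difference. Arginine can spread the signal across charge states, which monitoring the main ones accommodates. The internal standard and linear calibration in quenched buffer address injection variation and response in that matrix.

Finally, parent loss does not locate the cut, and the D peptide could be cleaved away from its leucine. That would still be a true loss of uncleaved peptide, and the final full scans are there to identify the products. If neither peptide disappears, the known substrate will show whether the enzyme was active.

Her default is sound. She should sum the main charge states of each full-length peptide at its chromatographic peak, divide by the internal standard, and report that ratio as a percentage of its starting value.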